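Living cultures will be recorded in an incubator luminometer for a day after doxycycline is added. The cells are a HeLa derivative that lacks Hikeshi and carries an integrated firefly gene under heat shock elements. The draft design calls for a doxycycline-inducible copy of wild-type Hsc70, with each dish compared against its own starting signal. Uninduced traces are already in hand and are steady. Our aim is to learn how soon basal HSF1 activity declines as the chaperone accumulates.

The design needs one change before recording starts: the induced Hsc70 must carry a classical nuclear localization signal. Stronger induction cannot be counted on to replace Hikeshi-mediated import. The wild-type protein will build up in the cytoplasm, where it may keep luciferase active for longer while leaving nuclear HSF1 unrestrained. Its traces are therefore likely to climb, and dividing by the starting signal cannot remove an effect that begins with induction.

We will analyze the experiment as follows.

1. We will induce nuclear, wild-type and export-tagged Hsc70 across a doxycycline series, confirm their locations by microscopy, and include Hikeshi-restored dishes.
2. Each trace will be divided by that of an identically induced sister dish making the same luciferase constitutively.
3. Further constitutive dishes will receive 25 μg/ml cycloheximide for two hours. A higher treated-to-untreated light ratio after induction will indicate enzyme stabilization, which is so far only a proposed mechanism.
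4. Onset will be the first sustained decline in the corrected nuclear-Hsc70 trace, provided that DNAJB1 and HSPA1A mRNAs also decline.

Evidence for the climb is limited to transient transfection, so we will establish its size here.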